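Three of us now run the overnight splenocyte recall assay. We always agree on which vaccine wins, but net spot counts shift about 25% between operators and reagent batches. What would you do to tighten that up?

I'd standardize cell counting first, since any error there goes straight into your spot counts. A 25% shift is ordinary for ELISPOT and your rankings agree, so this is fine-tuning.

- Use one counting method and viability rule, ideally automated AO/PI, which ignores residual red cells. Remix the suspension every few rows when plating.
- Agree on exact times for harvest to plating, red cell lysis, incubation (say 18 hours) and substrate development.
- Reserve one lot of serum, plates and antibodies per study, and freeze single-use peptide aliquots. Test new lots alongside the old, especially serum.
- Lock the reader settings, and aim for roughly 50 to 250 spots per well in triplicate.
- Freeze a large batch of pooled immune splenocytes and include them, with and without peptide, on every plate to track drift.

To find the main source, have all three of you count and plate one suspension with shared reagents, alongside wells from a tube already diluted for everyone. If only your own dilutions disagree, it's counting or dilution. If both disagree, look at plating and development. If neither does, check spleen preparation and reagent lots.

Getting to 15 to 20% would be a good result. Whatever remains, spread each vaccine group across operators so it can't bias the comparison.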